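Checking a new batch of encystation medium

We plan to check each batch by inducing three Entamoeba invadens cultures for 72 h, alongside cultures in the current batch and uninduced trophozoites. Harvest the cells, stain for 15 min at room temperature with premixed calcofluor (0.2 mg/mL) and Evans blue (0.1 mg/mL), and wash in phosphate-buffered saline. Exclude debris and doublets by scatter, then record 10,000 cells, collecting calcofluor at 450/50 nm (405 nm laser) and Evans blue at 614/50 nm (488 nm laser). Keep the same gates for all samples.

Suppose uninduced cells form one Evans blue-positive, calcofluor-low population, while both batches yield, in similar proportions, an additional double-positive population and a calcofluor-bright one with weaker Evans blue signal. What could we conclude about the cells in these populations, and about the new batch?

Calcofluor reports the chitin wall, so its rise after induction is good evidence of encystation. Evans blue needs more thought, because it is often read as a dead-cell stain. Here the whole uninduced population takes it up, so, assuming those cultures were healthy at harvest, positivity alone cannot mean death. Weaker staining in calcofluor-bright cells fits a completed wall restricting dye access.

The double-positive gate could include damaged cysts as well as cells still building their walls. To mislead your batch comparison, though, the new medium would have to replace immature cells with damaged ones while leaving the other proportions unchanged, which is unlikely. Trophozoites stuck to cysts could also appear double-positive, but your doublet exclusion should remove most of them. Calcofluor is barely excited at 488 nm, so spillover is a poor explanation.

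I would read the Evans blue-positive, calcofluor-low cells as trophozoite-like, the double-positive cells as mainly encysting cells with incomplete walls, and the calcofluor-bright, Evans blue-weaker cells as more mature cysts. Similar proportions mean that the new batch induces encystation about as well as the current one at 72 h, so it passes this check. Claims about four nuclei or infectivity would need separate evidence.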